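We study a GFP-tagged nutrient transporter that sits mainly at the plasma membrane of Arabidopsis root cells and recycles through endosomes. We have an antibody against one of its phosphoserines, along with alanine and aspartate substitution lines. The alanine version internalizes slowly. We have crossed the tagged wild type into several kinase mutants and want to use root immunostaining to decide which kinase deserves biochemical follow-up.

Comparing kinases requires a readout that has signal to lose. In any compartment,

GFP ∝ total protein

antibody signal − background ∝ total protein × fraction phosphorylated.

If phosphorylation accompanies departure, that fraction stays near zero at the membrane, so scoring bright membranes could make every genotype look defective. Inside, the phosphorylated pool is roughly its arrival rate multiplied by its lifetime there. Trapping can lengthen that lifetime and make it visible.

For a recognized aspartate mimic, the epitope-bearing fraction is one, because phosphatases cannot erase it. It can therefore stain membranes where wild type cannot.

The procedure follows from this.

1. Blot wild-type, phosphatase-treated, alanine and aspartate proteins. Use the mimic as a detection control only if recognized.
2. Stain with and without brefeldin A, trying 10 µM for 30 minutes. Treat the alanine line and a knockout lacking epitope-sharing relatives identically.
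3. Require GFP-associated internal staining in treated wild type, without comparable gain in negatives.
4. Compare background-subtracted internal antibody/GFP ratios across kinase mutants.

Confirm candidates independently, since the drug could itself induce phosphorylation.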